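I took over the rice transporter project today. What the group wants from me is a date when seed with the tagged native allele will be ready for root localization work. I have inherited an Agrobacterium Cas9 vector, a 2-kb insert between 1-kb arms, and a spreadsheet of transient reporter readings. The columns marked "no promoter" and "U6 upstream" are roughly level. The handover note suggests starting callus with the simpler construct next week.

Spreadsheets like this come about because we habitually put promoters on the left, pointing forward, and then treat that construct as the test of the promoter. All I really know is that one arrangement did not help. U6 outside the right arm, pointing backward, might do several times better. If I start with the bare donor, I could finish regeneration with nothing, and my date would be meaningless.

So I will build the missing version first, matched to the others and with guide sites bracketing the full module. I need all three side by side, with the same Cas9 and guides and an in-frame reporter containing an intron. I will take day-two activity over promoterless activity from at least three independent experiments and keep the best. I should not presume the winner, because the evidence on placement is narrow and the mechanism unconfirmed.

Then I can schedule. For 95% odds of one or more events, I need ln(0.05)/ln(1−p) plants, or roughly 100 if I assume p is 0.03. My date must also allow for sequencing both junctions from beyond the arms, checking the complete insert and following segregation.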